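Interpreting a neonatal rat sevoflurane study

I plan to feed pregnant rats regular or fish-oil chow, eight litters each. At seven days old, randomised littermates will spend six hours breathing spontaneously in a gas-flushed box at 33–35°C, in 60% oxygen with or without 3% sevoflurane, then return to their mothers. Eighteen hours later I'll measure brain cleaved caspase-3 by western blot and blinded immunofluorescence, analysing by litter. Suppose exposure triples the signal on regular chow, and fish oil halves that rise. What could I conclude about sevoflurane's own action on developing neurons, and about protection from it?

Let's start with where this method comes from. Treating an anaesthetic as a clean drug exposure works in patients and larger animals, whose ventilation, circulation and glucose are monitored and supported. We are borrowing that logic for a pup of roughly 15 grams, with immature respiratory control, a floppy chest wall and small fuel reserves.

Can it maintain its breathing for six hours at 3% sevoflurane? Probably not. We should expect substantial carbon dioxide retention and acidosis, possibly with hypotension and low glucose. The 60% oxygen can keep pups pink while they hypoventilate, and flushing the box cannot ventilate their lungs. Awake littermates share the fasting, warmth and separation, but breathe normally, so this disturbance doesn't cancel. Hours of marked hypercapnia can themselves increase apoptosis in the immature brain, plausibly enough to explain a sizeable part of a tripling. Both caspase assays would report that death without identifying its cause.

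The same ambiguity carries over to fish oil, which might reduce injury from acidosis or poor perfusion without touching any direct drug action.

So we could conclude that this anaesthetic exposure raises brain apoptotic signalling and that maternal fish oil halves the rise, from threefold to twofold. We could not assign either result to sevoflurane's own action on neurons. To get closer, we need blood gases and glucose from spare pups on both diets during exposure, a carbon dioxide group matched for hypercapnia, and ideally ventilated pups or a shorter exposure with verified normal gases. Neuronal co-staining would establish which cells are dying.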